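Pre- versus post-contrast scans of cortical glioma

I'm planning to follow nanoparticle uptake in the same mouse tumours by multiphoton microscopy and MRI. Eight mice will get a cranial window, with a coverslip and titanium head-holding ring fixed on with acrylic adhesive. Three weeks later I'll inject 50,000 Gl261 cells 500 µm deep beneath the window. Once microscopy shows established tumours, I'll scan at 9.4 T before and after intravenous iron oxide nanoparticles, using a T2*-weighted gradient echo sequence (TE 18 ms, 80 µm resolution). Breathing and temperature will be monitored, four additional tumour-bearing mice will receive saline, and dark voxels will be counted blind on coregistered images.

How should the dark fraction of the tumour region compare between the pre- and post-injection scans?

If this experiment ended by wrongly showing no uptake, I would trace it back to the window surgery. Counting new dark voxels requires a tumour that starts bright, and yours sits just beneath a titanium ring. Saline controls would look stable, and blinding and coregistration would work, even if that region had already lost its signal.

Titanium is safe in the magnet, but its susceptibility differs from tissue by roughly 190 ppm. At 9.4 T, a typical ring could produce gradients of roughly hundreds of hertz per millimetre in nearby cortex. At TE 18 ms, about 700 Hz/mm completely dephases an 80 µm voxel, and about 110 Hz/mm suffices across a 0.5 mm slice. The extent depends on ring geometry, but with cells only 500 µm deep, serious signal loss and distortion are likely, and shimming will not remove them.

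I therefore expect much of the tumour region to be dark before injection, with little interpretable increase afterwards, even if particles accumulate. Use a PEEK or other plastic ring, keep the adhesive free of bubbles, and scan one windowed mouse with this sequence before preparing the cohort. With baseline signal preserved, uptake should raise the dark fraction relative to saline.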